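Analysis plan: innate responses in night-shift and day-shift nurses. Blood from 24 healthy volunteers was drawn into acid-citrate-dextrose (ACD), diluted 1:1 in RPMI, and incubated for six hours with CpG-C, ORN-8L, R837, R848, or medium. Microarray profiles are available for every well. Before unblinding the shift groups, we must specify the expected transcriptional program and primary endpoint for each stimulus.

For CpG-C and ORN-8L, the endpoint will be IL-1/NF-κB genes (IL1B, IL6, TNF, NFKBIA). Although these oligonucleotides induce interferon in isolated mononuclear cells, we expect little or none in six-hour ACD blood. For the small molecules R837 and R848, the endpoint will be interferon-stimulated genes (IFIT1, ISG15, MX1, RSAD2). Every stimulus will receive both scores, each calculated as the percentage of genes induced at least twofold over the donor's medium well. Because findings differ between laboratories, we will check these expectations by titrating both oligonucleotides in donor-matched blood and mononuclear cells.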